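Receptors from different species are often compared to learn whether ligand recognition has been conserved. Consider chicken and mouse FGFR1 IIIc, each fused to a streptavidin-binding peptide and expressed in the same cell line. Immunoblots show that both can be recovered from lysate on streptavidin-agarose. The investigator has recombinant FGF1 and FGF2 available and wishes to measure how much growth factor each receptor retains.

The most consequential decision is the ligand, and FGF2 should be tried first. FGF1 is attractive because it recognizes every FGFR isoform and is less basic, but it can adhere strongly to streptavidin-agarose itself. Charge is thus a poor predictor of background. Since boiling frees ligand from resin and receptor alike, this adhesion makes different receptors appear more similar than they are.

1. Lyse about two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and clarify.
2. Mix the lysate with equilibrated resin for one hour at 4°C. Rinse with lysis buffer and then PBS.
3. Add 5 µg FGF2 to each sample and to an equal volume of empty resin. Incubate for one hour at 4°C. Heparin need not be added.
4. Wash all tubes with lysis buffer containing 0.3% Nonidet P-40, followed by PBS.
5. Elute in Laemmli buffer and blot for FGF2 and receptor. Detecting the shared tag avoids species differences in antibody recognition.

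Examine the empty resin first. It must retain much less ligand than beads carrying the reference receptor, and resin volume and wash number should be chosen to achieve this contrast. Then calculate:

Binding = (ligand on receptor beads − ligand on empty beads) / captured receptor.

The correction is unreliable when background makes up most of the signal. Equal values also do not establish equal affinity, because 5 µg FGF2 in 500 µL is roughly 600 nM and may saturate both receptors. Lower doses must be tested.

These starting conditions have limited support, and FGF1 may behave differently on other supports, on blocked resin or at lower doses. Where it is needed, as with IIIb isoforms, first screen supports and blocking conditions using ligand alone.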